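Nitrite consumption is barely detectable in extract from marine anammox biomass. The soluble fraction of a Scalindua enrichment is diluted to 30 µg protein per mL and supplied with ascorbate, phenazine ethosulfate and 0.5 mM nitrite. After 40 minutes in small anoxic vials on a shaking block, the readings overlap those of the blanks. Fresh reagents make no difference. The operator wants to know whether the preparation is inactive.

Before discarding the extract, repeat the assay with 0.3 mL in a sealed, anoxic 20 mL vial, left motionless for two to four hours. Turnover this slow takes hours to show. The generous headspace probably relieves NO inhibition, and a shallow film should need no mixing to release the gas. Agitation can actually reduce activity in Kuenenia preparations, although that finding is sparsely documented and may not hold for Scalindua. Include shaken replicates and give both treatments enzyme-free blanks. Return to the shaking block only if it improves the blank-corrected rate.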